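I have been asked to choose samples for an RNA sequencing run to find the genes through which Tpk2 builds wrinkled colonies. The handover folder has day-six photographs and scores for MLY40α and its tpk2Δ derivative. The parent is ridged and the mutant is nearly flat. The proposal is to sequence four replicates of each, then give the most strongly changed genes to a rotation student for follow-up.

Before I order libraries, I need to know what this pair compares. MLY40α carries the RIM15 nonsense allele 1216G>T, which its partner MLY41a lacks. The allele does little to morphology alone, yet it strongly enhances tpk2Δ, as it does mga1Δ. The flat colonies therefore probably reflect two defects, and the student's list would describe losing Tpk2 in cells already short of Rim15. More replicates would not fix that.

I will sequence RIM15 in our stocks, then remake tpk2Δ in verified RIM15⁺ MLY41a. I expect a weak phenotype at most. Crossing that knockout to a differently marked MATα rim15Δ from the same lineage will give me wild type, both singles and the double. I will score several segregants of each blind, after six days together on yeast extract and peptone agar with 0.5% glucose.

For RNA, I will take all four genotypes as MATa haploids, since MATα colonies are slightly plainer regardless of RIM15. Synergy in colony shape does not establish synergy in expression, so I will test that separately with an interaction term.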